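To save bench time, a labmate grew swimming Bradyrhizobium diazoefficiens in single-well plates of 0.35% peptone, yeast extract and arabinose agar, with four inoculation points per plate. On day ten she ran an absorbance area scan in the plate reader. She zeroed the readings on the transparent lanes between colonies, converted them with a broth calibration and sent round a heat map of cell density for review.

The lanes read zero because she defined them that way. Such gaps can hold about 10⁸ CFU/ml, and clear agar 4 mm beyond an outer edge about 10⁷. Gel haze can mask cells, and swimmers appear to move ahead of visible growth. Extrapolating a steep tail would not repair the map, since that can fall 100-fold short. She should blank on a separate uninoculated plate, then disperse agar from the lanes and outer margins and plate dilutions of 10⁻² to 10⁻⁶. Her own counts should replace these single-strain guides.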